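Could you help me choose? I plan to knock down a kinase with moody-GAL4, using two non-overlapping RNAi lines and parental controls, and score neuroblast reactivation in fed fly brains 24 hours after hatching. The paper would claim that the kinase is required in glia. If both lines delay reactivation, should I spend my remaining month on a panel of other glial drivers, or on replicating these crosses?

Off-target silencing is the usual objection, but agreement between your two non-overlapping lines would make it unlikely.

What caught my eye was that one driver decides which cells are altered. Such tools often reach beyond their advertised cell type, which then gets credit for its neighbours' work. Indeed, at your stage moody-GAL4 labels almost half of the neuropil glia as well as most subperineurial glia, so your phenotype could arise in either or both.

That can only mislead you if the conclusion names a subtype. Yours says "in glia", which holds whichever population is responsible. Spend the month replicating the crosses with their parental controls, and report a glial requirement if the delay holds up.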